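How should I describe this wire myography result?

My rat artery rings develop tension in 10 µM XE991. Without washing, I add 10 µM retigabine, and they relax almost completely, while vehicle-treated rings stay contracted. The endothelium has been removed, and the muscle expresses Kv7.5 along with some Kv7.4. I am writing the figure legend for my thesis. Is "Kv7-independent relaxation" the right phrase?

The usual practice is to call whatever survives a blocker independent of its target, but that assumes the blocker finished the job. At 10 µM, XE991 removes most Kv7.4 current and retigabine scarcely restores it. Kv7.5-containing channels lose only about half, and retigabine can drive their current higher than it began. Your rings could therefore contract and relax entirely through changes in Kv7 activity.

Establish which subunit dominates this artery using qPCR supported by staining. Above all, patch freshly isolated myocytes and measure Kv7 current with vehicle (Iv), blocker (Ix), and both agents (Ir). Ix/Iv gives the surviving fraction, and (Ir − Ix)/(Iv − Ix) reaches one at full rescue. Then repeat the myography with progressively stronger block, ideally recording membrane potential. Relaxation through Kv7 should accompany repolarization and diminish as inhibition deepens. Persistence after verified, nearly total inhibition points elsewhere.

Results vary between laboratories and vessels, so test this in your preparation. Meanwhile, write "relaxation in the presence of 10 µM XE991."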